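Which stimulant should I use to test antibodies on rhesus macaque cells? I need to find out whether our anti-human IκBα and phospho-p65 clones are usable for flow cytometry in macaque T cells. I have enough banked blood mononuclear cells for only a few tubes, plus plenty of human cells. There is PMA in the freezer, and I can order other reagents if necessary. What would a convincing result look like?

Use 50 nM PMA alone for 30 minutes at 37°C, with matched vehicle tubes and human cells alongside. In the human sample, expect virtually every T and B cell to lose IκBα and gain phospho-p65, with little movement in monocytes. Ionomycin is customary for inducing cytokines, but this earlier event proceeds without it, so blaming its absence could hide a technical fault. A convincing macaque result is a similar shift of the complete T cell population. That extrapolates from sparse human evidence, so if only the human cells move, try a time course and another clone.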